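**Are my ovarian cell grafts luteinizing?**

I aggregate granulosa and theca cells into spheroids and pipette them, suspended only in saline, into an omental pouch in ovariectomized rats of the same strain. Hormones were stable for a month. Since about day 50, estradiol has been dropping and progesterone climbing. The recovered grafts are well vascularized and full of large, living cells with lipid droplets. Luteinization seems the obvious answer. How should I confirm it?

**Best answer**

Your reading is reasonable, and the standard workup will do.

The timing would make me hesitate if the cells were in calcium-gelled alginate. Such implants can lose estradiol output from around day 40-60 with flat progesterone, suppressed gonadotropins, and intact, viable, barely fibrotic capsules. The gel then becomes the first suspect, possibly through calcification, as substituting strontium appears to prevent both mineral and decline. Support for that is slim, and results vary unexplainedly among labs, with coated omental capsules liable to fade and uncoated subcutaneous beads able to hold. Alginate users should check their own estradiol every week to day 90.

You delivered your spheroids in saline, so there is no gel to calcify or replace. Rising progesterone and enlarged, lipid-rich cells also fit luteinization.

Compare early and late grafts for cell size, lipid staining, and expression of StAR and CYP11A1. Include a corpus luteum as a positive control, and relate each graft's findings to that rat's hormones. A shift toward luteal features that tracks progesterone would support your diagnosis.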